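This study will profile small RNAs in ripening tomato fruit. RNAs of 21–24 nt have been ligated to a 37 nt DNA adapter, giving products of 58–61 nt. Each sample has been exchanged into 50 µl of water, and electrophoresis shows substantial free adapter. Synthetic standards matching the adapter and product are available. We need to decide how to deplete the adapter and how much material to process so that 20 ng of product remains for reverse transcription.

We will separate the species on SPRI beads by adjusting isopropanol at a constant 7.5% PEG. Recovery will be estimated separately for each length, because assuming that abundant alcohol captures all short strands can overstate their yield severalfold.

The starting concentration will be 41% isopropanol. Single-stranded DNA of our product's length is half recovered near 39%, while a 37-mer requires about 48%. We therefore anticipate keeping roughly four-fifths of the product and leaving about nine-tenths of the adapter in solution.

For sample volume X and isopropanol percentage Q, total volume will be calculated as V = X/(0.625 − Q/100). Each tube will receive 0.375V of bead suspension (20% PEG, 2.5 M NaCl) and QV/100 of pure isopropanol, which here means 87 µl and 95 µl. After binding, the beads will be collected, washed and eluted.

Supernatants will be saved. Where we wish to examine the unbound adapter, we will recalculate for 54.5% from the original 50 µl and add the difference, namely 147 µl of beads and 245 µl of isopropanol. This second fraction will also contain product missed by the first binding.

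Required input will equal the amount needed divided by fractional recovery. A provisional recovery of 0.8 implies at least 25 ng of ligated product to obtain 20 ng.

These expectations come from DNA and a single bead formulation, so they need recalibration for ligated RNA. Before processing fruit samples, we will run each standard alone at 38%, 41% and 44% and compare input with eluate by fluorometry. We will then examine a purified mixture by electrophoresis, since strands can bind differently together. If adapter carryover is excessive, we will lower the concentration, and if product yield is inadequate, we will raise it. The final concentration and revised input will then be fixed for all samples.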